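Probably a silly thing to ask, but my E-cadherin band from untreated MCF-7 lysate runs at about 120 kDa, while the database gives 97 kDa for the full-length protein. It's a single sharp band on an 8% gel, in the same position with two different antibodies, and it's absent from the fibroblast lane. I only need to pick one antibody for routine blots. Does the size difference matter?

No, it doesn't matter. About 120 kDa is exactly where mature E-cadherin normally runs. The database figure is calculated from the amino acid sequence alone, whereas the real protein is processed and glycosylated, and migrates more slowly than that figure suggests. Two antibodies agreeing on a single band that is absent from fibroblasts is good evidence that you have the right protein.

Pick whichever gives the cleaner signal at the lower cost per blot. If they're level, take a monoclonal for consistency between lots, or the one that also works for immunofluorescence if you might need that later.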